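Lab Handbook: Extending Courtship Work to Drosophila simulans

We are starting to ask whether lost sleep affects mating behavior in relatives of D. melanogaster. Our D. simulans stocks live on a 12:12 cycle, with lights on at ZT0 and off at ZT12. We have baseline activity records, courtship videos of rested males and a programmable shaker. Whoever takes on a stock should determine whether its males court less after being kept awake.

1. Pilot several windows. In D. melanogaster, shaking for the night alone leaves morning courtship about normal, a 12-hour window ending at ZT4 lowers it, and 16 hours lowers it severely. An overnight test could therefore make a sensitive species look resistant. The evidence for this pattern is narrow, so check it in each D. simulans stock.

2. Set up ZT12-ZT0, ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4, shaking for a total of 15 seconds in every minute. This crosses two durations with two finishing times. Start with about 24 males per group.

3. Keep undisturbed males for each finishing time, because courtship may vary over the day. Remember that a later window also means a later test, and this design cannot tell those influences apart.

4. Wait 30 minutes after shaking, then record each male for ten minutes with a decapitated virgin of his own species. Score the fraction of time spent courting. A constant delay keeps recovery comparable.

5. Challenge any deficit with a compressed schedule. Total shaking is window length multiplied by the fraction of time in motion. Thus ZT12-ZT4 at 15 seconds per minute and ZT20-ZT4 at 30 seconds per minute each deliver four hours. Much stronger courtship after the shorter window implicates extended sleep loss. Do not substitute males shaken the day before, since they have had a night to recover from mechanical stress.

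6. Monitor sleep in parallel flies, comparing recovery sleep with the same hours before deprivation. Rebound indicates increased sleep need, which lost minutes alone cannot establish.

7. Measure walking. Some slowing is expected after long deprivation, but an immobile male tells us little about his inclination to court.

8. Record the species, window and test time with every conclusion. A null applies only to the schedule tried, and findings in males should not be extended to female receptivity.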